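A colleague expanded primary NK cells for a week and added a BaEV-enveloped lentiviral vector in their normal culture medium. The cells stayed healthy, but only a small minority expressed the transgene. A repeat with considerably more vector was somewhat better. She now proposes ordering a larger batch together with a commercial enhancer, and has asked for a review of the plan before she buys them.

The fraction of NK cells that a BaEV vector transduces depends strongly on the viscosity of the surrounding liquid. Both attempts took place near 0.8 centipoise (cP), well short of the optimum around 3 cP. Moving to that optimum could improve her yield roughly fivefold, whereas more vector buys progressively less. The enhancer is a weaker remedy and is redundant after thickening.

I recommend postponing the order. She should dissolve methylcellulose of about 56 kDa at 3% in basal medium, then use a viscometer at 37°C to find the dilution giving 3 cP. A borrowed percentage is unreliable because polymer grades differ, and overshooting sacrifices efficiency.

Each well should hold 100,000 cells, vector and 100 U/mL IL-2 in a total of 200 µL at that dilution. After 24 hours, she should wash the cells and continue culture.

Toxicity is not expected, although support comes only from small-scale laboratory work. She should therefore keep unthickened wells from the same donors and compare viable positive counts and target killing after about nine days.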